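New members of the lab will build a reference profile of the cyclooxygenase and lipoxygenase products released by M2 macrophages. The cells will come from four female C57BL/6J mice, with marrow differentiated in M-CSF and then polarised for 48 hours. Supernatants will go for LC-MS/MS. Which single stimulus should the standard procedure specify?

1. Default to 1% sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours, because the customary 15 minutes with 2.5 µM A23187 yields substantially less overall. Sustained activation, longer accumulation and a suboptimal ionophore dose are all candidate explanations.
2. Split each mouse's cells between both stimuli at both durations in the first run, because labs disagree on the ranking.
3. Include matching vehicles, cell-free blanks and a viability assay to expose background and damage.
4. Specify conditioned medium unless ionophore's best blank-corrected yield of your targets is at least as high, with the cells still viable.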